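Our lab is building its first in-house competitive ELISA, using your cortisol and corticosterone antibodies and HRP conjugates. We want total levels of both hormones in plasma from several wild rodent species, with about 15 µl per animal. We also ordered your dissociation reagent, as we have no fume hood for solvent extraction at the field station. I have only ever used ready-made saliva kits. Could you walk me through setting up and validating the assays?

Build each assay in buffer first, then validate it for each species before going into the field. Coat high-binding plates overnight at 4°C with secondary antibody against the primary's host, at about 10 µg/ml, and block with BSA. Checkerboard primary antibody against conjugate, aiming for a zero-standard absorbance near 1. Start with 50 µl standard or sample and 25 µl each of conjugate and antibody, shake for two hours, wash, and develop with TMB. Fit standards spanning roughly 20 to 10,000 pg/ml with a four-parameter curve.

Unlike saliva, plasma holds most hormone on binding proteins. Treat 5 µl with dissociation reagent as the insert directs, then dilute, typically at least 1:100. That gives 500 µl, enough for both assays in duplicate. Match the reagent concentration in your standards.

For each species, use pooled plasma to check parallel dilution, 80 to 120% spike recovery, and CVs below 10% within plates and 15% between them. Levels vary enormously, so choose dilutions giving about 50% binding. Have each pool extracted or measured by LC-MS/MS elsewhere, since spike recovery alone does not prove complete release. If release falls short, freeze samples for extraction later.

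Finally, test each hormone in the other's assay. With a hundredfold excess of corticosterone, just 1% cross-reactivity doubles apparent cortisol.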